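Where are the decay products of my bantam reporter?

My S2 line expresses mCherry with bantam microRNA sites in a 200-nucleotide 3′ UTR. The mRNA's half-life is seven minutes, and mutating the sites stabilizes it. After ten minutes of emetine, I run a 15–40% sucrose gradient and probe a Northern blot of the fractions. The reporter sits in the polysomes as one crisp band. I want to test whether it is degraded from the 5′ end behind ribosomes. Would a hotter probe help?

A hotter probe brightens everything equally. Your difficulty is that transcription keeps topping up the full-length pool, leaving intermediates as a tiny minority. Interrupt it for one half-life, accepting the loss of about half that band, so you catch the remaining transcripts partway through decay.

Seventeen minutes before harvest, add actinomycin D to 5 µg/mL. Seven minutes later, add emetine to 100 µg/mL, keeping both drugs present. Lyse in hypotonic buffer containing 0.2% Triton X-100 and run the cleared extract on your usual gradient. Hybridize separately for each end of the coding region. Your model predicts shorter polysomal species visible only with the 3′ probe.

The site mutant should yield far fewer fragments. Also confirm that actinomycin D leaves the absorbance trace unchanged, and that substituting harringtonine for emetine, at 2 µg/mL for five minutes, shifts the reporter into lighter fractions.

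Experience with this schedule is limited, so compare a three-minute gap and your present protocol. Whichever gives the clearest fragments, avoid using deliberately enriched bands to estimate steady-state levels or decay rates.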